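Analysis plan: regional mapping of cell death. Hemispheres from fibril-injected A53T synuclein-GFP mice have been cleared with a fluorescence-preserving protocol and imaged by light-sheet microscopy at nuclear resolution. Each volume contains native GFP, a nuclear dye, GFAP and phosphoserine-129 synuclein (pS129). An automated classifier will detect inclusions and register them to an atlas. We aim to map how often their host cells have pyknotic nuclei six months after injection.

These images arise as tagged synuclein condenses into bright aggregates. A minority lack pS129, often in pyknotic cells, so a classifier needing both channels would underestimate death.

We will therefore segment on GFP shape and intensity alone, calibrated against unseeded transgenics, and annotate pS129 afterwards. Each animal's regional score will be pyknotic hosts divided by all hosts, split by pS129 status to check this still qualitative association.

GFAP-positive hosts will also be mapped separately. Astrocytes can dominate late pathology and far outlive affected neurons, making a damaged region look spared.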